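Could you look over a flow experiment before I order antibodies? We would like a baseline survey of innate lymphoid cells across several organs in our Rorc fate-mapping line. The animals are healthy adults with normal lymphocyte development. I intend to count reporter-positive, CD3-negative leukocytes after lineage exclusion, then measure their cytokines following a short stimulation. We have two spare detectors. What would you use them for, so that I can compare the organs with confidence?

Most people would first add TCRβ and trust the double-negative cells. Do include it, but CD3 and TCRβ are downregulated together, so the same T cells escape both stains. Since αβ T cells carry your reporter and dwarf the ILC population, they may still supply roughly 40–80% of the gate and distort its cytokine profile.

Your most valuable addition is CD5, alone on a detector, because it stays bright on activated, receptor-low T cells.

1. Select live, single, CD45-positive, reporter-positive cells negative for lineage, CD3 and TCRβ.
2. Position a CD5 threshold using a fluorescence-minus-one control and the T cells within each sample.
3. Record the fraction above it, f, for every organ of every mouse, and report apparent frequency × (1 − f).
4. Analyse cytokines only in the CD5-negative cells, and present the CD5 plots.

My range comes from sparse evidence, and contamination varies with tissue and panel, so an uncorrected survey could rank your organs wrongly. If you can get a RAG-deficient reporter mouse, run it alongside. Its gate should lack CD5-positive cells and resemble the population you keep.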